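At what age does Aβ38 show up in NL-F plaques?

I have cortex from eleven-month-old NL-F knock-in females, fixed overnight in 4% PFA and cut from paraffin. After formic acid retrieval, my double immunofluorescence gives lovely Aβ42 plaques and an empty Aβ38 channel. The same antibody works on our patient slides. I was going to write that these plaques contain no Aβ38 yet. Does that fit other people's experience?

The detail that stands out is PFA followed by formic acid. In knock-in mice, that pairing can blur plaques and leave Aβ38 undetectable while Aβ42 looks fine. Human plaques tolerate it, so your patient slides cannot exclude this. Perfuse a few more mice with PBS, then fix one hemisphere for a day in Bouin's fluid, which gives solid plaques, and the other in PFA. Retrieve, stain and image them identically. The evidence is only qualitative, so check your own pairs. Until then, describe the empty channel as possibly artefactual.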